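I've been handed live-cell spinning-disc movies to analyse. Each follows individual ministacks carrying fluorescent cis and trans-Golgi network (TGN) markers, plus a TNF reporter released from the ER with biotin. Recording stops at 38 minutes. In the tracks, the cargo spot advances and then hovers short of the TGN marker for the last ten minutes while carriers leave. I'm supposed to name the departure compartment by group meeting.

Tracking one stack still averages many molecules. If fresh TNF enters the cis side while older TNF collects in the TGN, my spot could hover between them, so I can't infer bypass.

I'll request movies lasting about an hour, to see whether it advances as the ER empties. I also need immuno-EM during the hovering period, looking for gold at both ends, and a soluble furin-site construct, looking for cleaved protein in the supernatant. Other groups' results aren't consistent, so I'll call TGN passage likely but untested until our own checks agree.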